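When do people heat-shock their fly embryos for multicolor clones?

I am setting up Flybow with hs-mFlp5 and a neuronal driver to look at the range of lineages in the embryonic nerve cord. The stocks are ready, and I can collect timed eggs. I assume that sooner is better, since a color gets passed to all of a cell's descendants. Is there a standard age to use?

Use two ages, with different embryos for each. At 25°C, shock one batch at 2.5–3.5 hours (stages 5–8) for early neuroblasts and another at 6–7 hours (stage 11) for late ones.

Sooner would be better if the neuroectoderm switched color. Judging indirectly from the clones people obtain, though, switching waits until the neuroblast delaminates, and often until it has divided. Early heat thus catches few late neuroblasts, and first-born neurons are commonly left out in either batch. Log lineages by batch, and retime the shock toward delamination for any that stay rare.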